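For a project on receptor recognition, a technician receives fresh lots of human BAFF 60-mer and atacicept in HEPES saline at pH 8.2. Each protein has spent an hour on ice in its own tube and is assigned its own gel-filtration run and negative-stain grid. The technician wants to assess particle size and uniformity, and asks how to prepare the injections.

Most people would spin cold and inject the supernatants, and here that is correct.

**1. When would that routine lose the sample?** It fails once BAFF 60-mer and excess atacicept are mixed. Their complex precipitates on ice and must be recovered by warming the pellet.

**2. Does that apply here?** It does not, because the proteins never share a tube and no complex can form.

**3. How should the technician proceed?** Clarify each stock at 4°C, run each supernatant separately, and dilute and stain the appropriate peak in the normal way.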